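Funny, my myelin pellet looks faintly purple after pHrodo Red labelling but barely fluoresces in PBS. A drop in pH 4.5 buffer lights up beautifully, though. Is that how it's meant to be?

Yes, that's exactly how it should behave. pHrodo Red is dim at neutral pH and bright in acid, so your pH 4.5 test shows that the labelled myelin should light up when it reaches acidic phagolysosomes. The faint purple colour is just the dye absorbing light, and the low signal in PBS is what gives you a clean background.

Once the wash supernatant is colourless, resuspend it in PBS and freeze single-use aliquots at -80°C, protected from light. Break up clumps by pipetting or passing it through a fine needle before feeding, and keep the medium properly buffered during imaging, since acidic medium raises the background. Set your exposure on cells that have taken up myelin, because the acid drop may differ in brightness. You're ready to put it on cells.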